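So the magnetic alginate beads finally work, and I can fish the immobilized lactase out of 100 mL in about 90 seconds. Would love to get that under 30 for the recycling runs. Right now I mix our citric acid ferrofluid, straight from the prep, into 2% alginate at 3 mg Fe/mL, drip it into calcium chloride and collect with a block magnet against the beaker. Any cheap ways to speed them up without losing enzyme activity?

Shorten the distance to the magnet first, since its pull falls off steeply. That alone may get you under 30 seconds.

1. Use a shallow dish, with liquid 1 to 2 cm deep, over neodymium blocks, or sweep a sleeved magnet through the beaker. Swirl gently to bring stragglers close.
2. Wash or dialyze the ferrofluid and bring it to pH 7. Straight from the prep, some of your iron may be dissolved iron citrate, which adds no useful pull, and free citrate weakens calcium alginate.
3. If needed, raise the loading to 6 to 10 mg Fe/mL with washed particles, for roughly two to three times the pull.

Keep the bead size, since bigger beads slow lactose diffusion, and compare activity with your current batch over three cycles.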